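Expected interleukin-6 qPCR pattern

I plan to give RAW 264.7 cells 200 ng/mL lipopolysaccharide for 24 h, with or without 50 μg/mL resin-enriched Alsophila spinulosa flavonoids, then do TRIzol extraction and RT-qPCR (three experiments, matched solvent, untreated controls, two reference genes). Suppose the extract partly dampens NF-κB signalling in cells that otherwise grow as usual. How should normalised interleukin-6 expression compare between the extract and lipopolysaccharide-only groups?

Lipopolysaccharide activates Toll-like receptor 4 on RAW 264.7 macrophages, leading to degradation of IκB and movement of NF-κB into the nucleus. NF-κB drives Il6 transcription both directly and by inducing cooperating factors. Resting cells contain very little interleukin-6 mRNA, whereas 200 ng/mL lipopolysaccharide induces it strongly, and it normally remains well above baseline at 24 h. RT-qPCR measures that transcript relative to the reference genes, correcting for differences in RNA input and reverse transcription.

Partly dampening NF-κB should reduce this induction without abolishing it. A toxic extract could also lower the signal, but these cells grow as usual, and normalisation accounts for modest differences in cell number. The matched solvent means that any vehicle effect is shared.

Normalised interleukin-6 expression should therefore be lower with extract plus lipopolysaccharide than with lipopolysaccharide alone, while staying above the untreated control. In the raw data, the extract group will have a higher ΔCt, calculated as the Il6 Ct minus the mean reference Ct. With near-perfect amplification efficiency, one extra cycle corresponds to half the expression and two cycles to a quarter. The size of the reduction cannot be predicted from partial inhibition alone.

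Compare ΔCt values paired within the three independent experiments, and report fold expression with the lipopolysaccharide-only group set to 1. The extract group should fall below 1, with untreated cells close to zero.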